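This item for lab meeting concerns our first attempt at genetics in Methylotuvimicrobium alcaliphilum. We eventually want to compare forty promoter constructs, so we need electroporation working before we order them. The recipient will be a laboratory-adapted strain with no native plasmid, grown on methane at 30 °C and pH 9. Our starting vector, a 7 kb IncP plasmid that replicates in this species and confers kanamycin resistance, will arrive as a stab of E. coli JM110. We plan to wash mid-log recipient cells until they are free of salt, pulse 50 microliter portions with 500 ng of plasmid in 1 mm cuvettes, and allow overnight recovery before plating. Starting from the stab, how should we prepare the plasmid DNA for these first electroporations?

The obvious route is to grow the stab under kanamycin selection and purify the plasmid directly. However, JM110 lacks Dam and Dcm methylation, so its DNA differs from that of ordinary cloning strains in a way the recipient may detect.

That difference could help or hurt. If the recipient has nucleases that attack methylated DNA, JM110 is the better source. If it has a conventional restriction enzyme whose sites are protected by Dam or Dcm methylation, JM110 is worse. Neither host supplies the recipient's own full pattern. Laboratory adaptation and the absence of native plasmids do not settle this, because restriction systems are often chromosomal. Nor does the vector's ability to replicate, which matters only once incoming DNA survives.

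A preparation could thus look perfect on a gel and transform E. coli well, yet yield nothing in the methanotroph. Adjusting the pulse would not fix that, and comparing two sources costs only one routine transformation.

Purity is easier to resolve. JM110 retains endonuclease I, and IncP plasmids have low copy numbers, but a midiprep with a nuclease-removing wash should handle both. Elution in water, concentrated enough to deliver 500 ng in a microliter or two, should limit arcing.

The plan is to streak the stab, purify plasmid from a single colony, and move some into a Dam-positive, Dcm-positive strain such as DH5α or TOP10. Prepare DNA from both hosts identically, confirm comparable amounts of intact plasmid on a gel, and electroporate both into one batch of recipient cells alongside a no-DNA control. Use the better host for the forty constructs.

Methylation could plausibly change the yield substantially, but which source will win is uncertain. Confidence is high that the paired test is a safer start than JM110 DNA alone, although failure of both would leave restriction unexcluded.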